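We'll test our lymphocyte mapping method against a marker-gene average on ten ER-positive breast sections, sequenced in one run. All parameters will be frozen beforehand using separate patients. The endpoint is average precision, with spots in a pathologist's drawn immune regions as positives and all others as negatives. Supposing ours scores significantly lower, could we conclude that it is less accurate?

Most people would ask whether tuning on the test sections skewed the contest, but freezing parameters on separate patients rules that out. What remains is that your negative labels are assigned by default. Default labels inherit every lapse of attention, and whichever method corrects a lapse is marked wrong for it.

A lower score could thus mean either that your method invents lymphocytes or that it finds undrawn ones that the marker average misses. Significance can't separate these, and since pathologists can overlook entire dense infiltrates, you could only conclude that it agrees less with the drawing.

To go further, pool both methods' unmarked spots lying above the slide's upper quartile plus 1.5 interquartile ranges. Have a second pathologist grade their crops blind on three levels, shuffled with equally many random other spots and some annotated positives. Candidates that outgrade the random spots and resemble the positives implicate the labels. Call your method less accurate on these sections only if it still loses both after correcting reviewed spots and after excluding disputed ones.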